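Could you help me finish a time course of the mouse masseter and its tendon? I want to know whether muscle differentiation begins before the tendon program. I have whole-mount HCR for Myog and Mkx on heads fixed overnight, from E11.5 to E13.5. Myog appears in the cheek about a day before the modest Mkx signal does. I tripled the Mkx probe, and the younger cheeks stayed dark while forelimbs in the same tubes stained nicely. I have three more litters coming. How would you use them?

The forelimbs are your only support for those dark cheeks, and they show only that the reagents work. A weak transcript can go undetected in the dense facial mesenchyme of a fixed whole mount, even with extra probe and good staining elsewhere. That could account for your entire lag. I would spend the litters on HCR of fresh-frozen sections for both genes.

**Collect.** Prioritize the ages at which Myog was visible and Mkx was not, with an older positive stage and a younger stage alongside. Work fast in cold, RNase-free PBS and record each embryo's morphological stage. Place the unfixed heads in OCT, freeze them straight away on dry ice, and keep them at −80°C.

**Prepare.** Section serially through the whole masseter and its attachments at 12–20 µm onto charged slides. As a starting recipe, fix on the slide for about 15 minutes in cold 4% paraformaldehyde. Follow with five-minute baths of 50%, 70% and twice 100% ethanol, then a PBS rinse. Leave out protease initially.

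**Stain.** After 10–30 minutes of prehybridization at 37°C, apply both probe sets at 4–16 nM, then complete your normal washes and amplification. Optimize concentration for contrast in the youngest positive cheek. Give Mkx your lowest-autofluorescence channel and use identical confocal settings throughout.

**Score.** Accept only signal that exceeds no-probe slides in neighboring sections from several embryos. Support tendon identity with position and another marker. Keep stepping earlier until the region is negative, or else give onset as at or before the youngest age examined.

**Report.** State the first detection of each gene and the preparation used. A tie leaves their order open.

Support for this precaution is limited, and I cannot predict the delay for Mkx. Comparing your slides with stage-matched whole heads will show whether there is one.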